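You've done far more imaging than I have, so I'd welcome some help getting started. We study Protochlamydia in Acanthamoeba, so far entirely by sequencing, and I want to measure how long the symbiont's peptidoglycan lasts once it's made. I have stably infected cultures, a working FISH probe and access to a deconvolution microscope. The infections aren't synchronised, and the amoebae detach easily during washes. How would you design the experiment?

I'd do a pulse-chase with a D-amino acid probe, fix samples along the way, and identify symbionts by FISH. The main challenge is separating wall loss from dilution by growth and continued labelling, so measure total label as well as label per bacterium, and include a chase with synthesis blocked.

- Pilot the labelling first. Protochlamydia takes up fluorescent D-amino acids, so try HADA at 0.5 to 1.5 mM for 6 and 24 hours. If it's weak, try the clickable dipeptide EDA-DA at 1 mM, which allows brighter dyes. Include uninfected and no-probe controls, and check that the signal survives hybridisation.
- Handle the amoebae in suspension, so detachment stops mattering. Wash three times at about 500 g for 5 minutes, then split into one flask per time point.
- Sample at 0, 3, 6, 12, 24, 48, 72 and 96 hours, collecting attached and floating cells and counting the amoebae. Fix in 4% formaldehyde for 20 minutes, wash, and settle onto poly-L-lysine slides.
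- Run the blocked chase alongside, because retained probe, particularly dipeptide, can keep feeding the wall despite washes or excess D-Ala-D-Ala. Try the reversible MreB inhibitor MP265 at 125 µM, first checking that it prevents labelling in your symbiont without lysis. Sample at 0, 15, 30, 60 and 180 minutes. In spare flasks, wash it out after an hour. Signal returning without new probe reveals a reservoir.
- Use a red or far-red FISH dye and take stacks at 0.2 µm steps with identical settings. Aim for 30 amoebae per time point in three independent experiments. Segment on deconvolved images, but measure background-subtracted raw intensities.

For each time, multiply mean label per symbiont by symbionts per amoeba and amoebae per flask. If that total holds while individuals dim, the wall is either being shared among daughters or replaced using retained probe. Protochlamydia's full sacculus may really be long-lived, so use the ordinary chase if both agree. Otherwise use the blocked one, noting that the inhibitor could alter degradation. If the total falls, fit the decay, after checking a hard spin of the medium for released bacteria. Report this as label half-life, since the probe can be trimmed off an otherwise intact wall.

You can start without synchronising, as the pulse favours cells actively making wall. Do look at the distributions, because a persistently bright group may have become elementary bodies. These can be dim by FISH, so add a DNA stain spectrally separate from your probes (DAPI overlaps HADA). If that group is substantial, follow up with a synchronised infection using purified elementary bodies.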